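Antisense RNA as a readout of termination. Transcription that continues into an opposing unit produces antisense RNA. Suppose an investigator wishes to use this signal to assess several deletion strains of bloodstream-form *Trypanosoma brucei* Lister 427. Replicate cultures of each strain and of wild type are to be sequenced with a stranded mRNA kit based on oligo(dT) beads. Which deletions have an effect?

The oligo(dT) beads limit which effects can be found. In this system, poly(A) selection exposes antisense peaks near termination sites when the DNA modification J is absent, but conceals the roughly twofold, unit-wide increase when histone variant H4v is absent. Ribosomal RNA depletion does the reverse. Either alone can make an affected strain look normal.

Prepare both kinds of stranded library from each RNA sample. For every genomic window, divide mutant antisense reads per million by the wild-type value from the matching preparation. Inspect both ratio plots before classifying any strain.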